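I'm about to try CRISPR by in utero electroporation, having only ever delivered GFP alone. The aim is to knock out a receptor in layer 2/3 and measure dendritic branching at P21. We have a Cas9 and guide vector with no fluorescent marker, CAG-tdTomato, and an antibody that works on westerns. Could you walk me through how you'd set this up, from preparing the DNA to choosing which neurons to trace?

I'd co-electroporate at E15.5 with the Cas9 vector in excess, so most red cells receive it. Red won't guarantee knockout, so validate first. Test two or three guides against an early shared coding exon in N2a cells, sequence the target, and blot if they express the receptor. Use the best two separately, alongside a non-targeting control. Cas9 should have a promoter such as CAG or CBh.

Make endotoxin-free preps, run them uncut on a gel to check they're mostly supercoiled, and keep them cold. Mix Cas9 vector at 1 to 1.5 µg/µl with tdTomato at 0.1 to 0.2 µg/µl in PBS with Fast Green. Inject about 1 µl and use your working GFP settings, typically five 50 ms pulses at 35 to 45 V, one second apart, for mice. Pilot one litter. If arbors overlap, switch to a Cre-dependent reporter with Cre plasmid at a few ng/µl for sparse, bright labeling.

Use that pilot to test the antibody, since western performance doesn't predict staining. Look for signal loss in red cells beside positive neighbors. If staining fails, sort red cells from young pups and sequence the target. That estimates the frameshift frequency, though your traced cells will remain a mixture of genotypes, diluting any effect.

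Check the deepest red cells especially, staining for Cas9 if necessary. Smaller plasmids seem to travel farther from the ventricle, so tdTomato can label earlier-born, deeper neurons that the larger Cas9 vector misses. If they lack Cas9, use a reporter of matching length or put it on the Cas9 vector.

At P21, perfuse with 4% PFA, postfix overnight and cut 200 to 300 µm coronal vibratome sections, saving thinner ones for staining. Take confocal stacks at about 1 µm steps.

Trace blind, choosing isolated pyramidal cells with the soma near mid-slice, an intact apical dendrite and well-filled tips. If plasmid sizes still differ, favor the upper part of the red band in every group. Match cortical area and depth below the pia, because branching varies with both, and record any migration defect separately. Set these rules beforehand so you don't discard stunted cells as poor examples. A reasonable start is eight to ten neurons from each of five or six animals per group, across at least three litters. Measure length, branch points and Sholl profiles separately for apical and basal dendrites, treating the animal as your replicate.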